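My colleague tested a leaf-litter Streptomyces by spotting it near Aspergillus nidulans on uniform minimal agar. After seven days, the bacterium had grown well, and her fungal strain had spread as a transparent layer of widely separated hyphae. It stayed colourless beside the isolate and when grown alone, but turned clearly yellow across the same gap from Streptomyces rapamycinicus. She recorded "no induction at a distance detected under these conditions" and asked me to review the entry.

A hasty review would wrongly discard this negative just because the whole plate contained nutrients. That objection applies when the medium produces a dense fungal mat, as minimal agar commonly does. Induction is then barely visible, possibly because too many cells share the inducer. The remedy in that case is to omit carbon and nitrogen from the bulk agar and feed each organism from its own plug.

Her fungus, however, grew as widely separated hyphae. It was already sparse, so there was no dense growth to conceal a response. The clear yellow opposite S. rapamycinicus confirms that this strain can respond on this medium and at this spacing. Rebuilding the plates to thin the fungus is unnecessary.

I would score the experiment in the ordinary way, comparing the side facing the isolate with the far side and with the fungus grown alone. All are uncoloured while the positive control is yellow, so her entry stands as worded. She should record the medium, gap and incubation time, file the photographs, and move on to the next isolate.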